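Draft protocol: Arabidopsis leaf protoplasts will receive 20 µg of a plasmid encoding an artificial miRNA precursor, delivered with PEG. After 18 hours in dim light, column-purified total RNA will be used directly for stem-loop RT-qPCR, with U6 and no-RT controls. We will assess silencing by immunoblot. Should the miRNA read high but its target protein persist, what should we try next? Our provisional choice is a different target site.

Comments: The fallback relies on proof that something was made, taken from a sample loaded with the sequence that encodes it. Detection by sequence can confuse delivery with production. Nor can a control reveal the confusion if it disables the false signal along with the true one.

Here, plasmid eluting with the RNA could make a barely processed precursor look productive. You would then change target sites when the backbone or promoter was at fault. The evidence comes from a few assays in transfected cells, so its size in your protoplasts needs measuring.

Stem-loop assays can detect DNA encoding the precursor, even with a hydrolysis probe. Most of this signal depends on reverse transcription, probably because the enzyme also copies DNA, so empty no-RT wells do not exclude it. Before redesigning:

1. Incubate 5 µg RNA with 4 units of RNase-free DNase I and 40 units of RNase inhibitor in 20 µL of 1× buffer for an hour at 37°C. Prepare a mock without DNase.
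2. Add EDTA to 5 mM, heat at 75°C for 10 minutes and chill.
3. Remeasure, reverse transcribe 10 ng of each and compare the normalised signals.
4. Process pure plasmid both ways. If the assay is susceptible, digestion should remove its signal.
5. Change target sites only if the miRNA remains plentiful after treatment.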